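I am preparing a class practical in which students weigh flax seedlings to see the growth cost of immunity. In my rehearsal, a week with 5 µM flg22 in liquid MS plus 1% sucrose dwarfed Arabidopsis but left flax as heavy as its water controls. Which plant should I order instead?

Keep the flax until you have tested the medium. Sucrose can mask this response in poppy, and might in flax, though that is uncertain. Arabidopsis is inhibited even with sugar present, so it cannot expose the problem.

Rehearse again with water and flg22 at both 0% and 1% sucrose, keeping MS strength and medium changes equal. Weigh at least eight seedlings per group, compare each treated group with its own water control, and repeat once. If sugar-free flax grows well and is consistently inhibited, give the class that medium.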